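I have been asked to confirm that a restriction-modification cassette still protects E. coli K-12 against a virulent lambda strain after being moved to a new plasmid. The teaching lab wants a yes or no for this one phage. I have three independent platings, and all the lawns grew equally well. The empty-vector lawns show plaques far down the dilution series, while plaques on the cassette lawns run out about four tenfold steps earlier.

I should report from these plates that the cassette protects. Plaque counts can mislead when a defense lowers the yield of each infection but still lets plaques form. That is why I would measure phage multiplication in liquid before calling a gene weak or inactive, or before ranking homologs. Here the plaque count has already collapsed, and any protection that the plates missed could only strengthen my yes. I will divide the titer on cassette lawns by the titer on empty-vector lawns and send that efficiency of plating with its uncertainty.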